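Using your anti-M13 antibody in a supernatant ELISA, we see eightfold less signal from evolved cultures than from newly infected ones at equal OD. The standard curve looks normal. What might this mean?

Most likely your evolved cultures release fewer phage particles. M13 output falls as an infection becomes established, and infections often attenuate further during serial passage, because cells that produce less phage tend to grow faster. A normal standard curve shows that the assay works on the standard, though it cannot show that evolved phage binds equally well.

The next possibility is that fewer cells are infected, because cured or resistant cells have spread. Unselected M13 can eventually disappear from cultures that still grow well. Less likely, a coat mutation has weakened antibody binding, which matters most with a monoclonal against the major coat protein, pVIII.

The quickest check is to measure phage genomes by qPCR in DNase-treated supernatants from both cultures, with plaque titers alongside. If genomes are also down about eightfold, the drop is real. In that case, test about 20 restreaked colonies for phage production: a mix of producers and nonproducers indicates partial loss of infection, while uniformly weak producers indicate lower output per cell. If genomes are unchanged, sequence gene VIII and check genome size, since shorter deletion particles carry less coat protein. For an altered epitope, switch to a polyclonal antibody or quantify by qPCR.

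For the repeat, wash the cells, resuspend at equal OD and collect supernatant after one to two hours, because equal OD at harvest does not mean equal time for phage to accumulate. Run three or four dilutions and compare concentrations interpolated from the curve, rather than raw absorbances.

If infection is being lost and your design allows it, adding about 1% uninfected ancestor at each transfer can maintain it, probably through new infections. Follow titers to check that it works.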